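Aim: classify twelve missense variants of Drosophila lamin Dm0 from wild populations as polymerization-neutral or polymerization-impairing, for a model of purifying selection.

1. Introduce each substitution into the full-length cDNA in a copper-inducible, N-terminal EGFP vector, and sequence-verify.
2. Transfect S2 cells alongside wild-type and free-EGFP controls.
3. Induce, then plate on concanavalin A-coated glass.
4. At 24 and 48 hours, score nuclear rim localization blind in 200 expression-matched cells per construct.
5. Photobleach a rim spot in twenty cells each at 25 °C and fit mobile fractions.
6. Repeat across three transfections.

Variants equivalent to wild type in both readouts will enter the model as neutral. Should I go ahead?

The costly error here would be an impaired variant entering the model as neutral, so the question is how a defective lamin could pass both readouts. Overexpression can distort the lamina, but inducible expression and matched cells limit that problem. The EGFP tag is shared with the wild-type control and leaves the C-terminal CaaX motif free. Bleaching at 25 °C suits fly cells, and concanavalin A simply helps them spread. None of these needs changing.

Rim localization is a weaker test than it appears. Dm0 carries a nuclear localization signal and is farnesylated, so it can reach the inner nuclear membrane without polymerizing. Is photobleaching an independent check, or could the same anchor fool it too? A completely free, lipid-anchored protein should diffuse within the membrane and recover. A variant with weakened assembly is a different case. The anchor concentrates it on a surface, beside the existing lamina and other envelope proteins, where even weak contacts might hold it still for the length of a recording. It could then show both a normal rim and a normal mobile fraction, and the readouts would agree because they share a bias. Free EGFP has no anchor and cannot expose this. Mild defects, the kind expected in wild populations, would be the easiest to hide, so the errors would inflate the neutral class.

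Depleting endogenous Dm0 would leave the anchor in place. Removing the anchor makes retention depend much more on the protein's own contacts, although it will weaken rim targeting even for wild type.

I would not go ahead unchanged. Make wild type and all twelve variants a second time with the CaaX cysteine changed to serine, and compare localization and recovery within each background at matched expression. Enter a variant as neutral, within the assay's sensitivity, only if it matches wild type in both backgrounds.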